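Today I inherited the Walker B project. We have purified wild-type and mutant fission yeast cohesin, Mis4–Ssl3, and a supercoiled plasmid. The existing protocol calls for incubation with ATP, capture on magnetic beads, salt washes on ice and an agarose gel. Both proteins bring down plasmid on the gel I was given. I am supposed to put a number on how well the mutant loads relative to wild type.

Above all, I must give the washed beads 60 minutes at 32°C in 500–750 mM NaCl without nucleotide. A hydrolysis mutant can stall with DNA enclosed between loader and Smc3. Iced washes preserve that intermediate, and cutting the plasmid empties it just as it empties a loaded ring, so neither distinguishes them. Prolonged warm salt removes it and largely spares loaded cohesin. I will treat both proteins identically and compare surviving DNA over input, above no-nucleotide background. The hour may not suit this mutant, so I will check that its signal has leveled off.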